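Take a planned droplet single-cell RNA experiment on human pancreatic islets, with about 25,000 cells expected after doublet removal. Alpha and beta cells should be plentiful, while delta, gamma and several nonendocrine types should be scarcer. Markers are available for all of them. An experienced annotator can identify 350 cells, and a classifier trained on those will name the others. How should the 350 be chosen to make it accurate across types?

Start from what enters the droplets. Most retained droplets hold one cell, but some hold two. A mixed alpha and beta profile is not a valid example of either type, so the first step is to remove doublets with a dedicated method.

Cells also arrive in unequal numbers, and a small random starting set can easily omit a scarce type. Use the markers to seek each type out. Cycle through the expected types, selecting the remaining cell with the highest mean expression of the relevant markers, and have the first 20 selections labeled.

Each profile contains thousands of noisy, correlated counts. Condense them by taking log expression, centering and scaling it, and keeping 20 principal components. Train a random forest on the labeled cells in that space.

The forest now assigns every other cell a probability p for each type. The entropy, H = −Σ p ln p, is zero when one type receives all the probability and greatest when the probability is evenly divided. An annotator's answer resolves the most doubt where H is largest. Label the ten highest-scoring cells, retrain, and repeat for 33 rounds in all to reach 350.

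One further step seems to follow, but it is a mistake. Since surviving doublets could have high entropy, one might move down to the 75th percentile for safety. On filtered data with a few hundred reliable labels, doing so consistently produces a worse classifier than random sampling. Taking the highest-entropy cells after a marker-based start consistently produces a better one, although the start itself may contribute to that gain.

Handle any survivors individually. Skip a profile once it is independently confirmed as a doublet or debris, take the next one down, and otherwise keep labeling from the very top.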